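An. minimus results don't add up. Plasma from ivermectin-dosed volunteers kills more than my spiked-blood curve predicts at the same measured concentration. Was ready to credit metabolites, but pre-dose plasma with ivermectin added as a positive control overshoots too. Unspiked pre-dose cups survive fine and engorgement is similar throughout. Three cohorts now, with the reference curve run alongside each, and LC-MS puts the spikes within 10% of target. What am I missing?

The likeliest explanation is that you are comparing plasma meals with a whole-blood curve. At the same concentration, ivermectin kills more An. minimus in plasma than in blood. Your spiked pre-dose plasma contains no metabolites and still overshoots, which points to the meal itself. The mechanism is unknown, and An. dirus shifts the opposite way, so don't carry a correction between species. Healthy unspiked cups and normal engorgement can't reveal this bias. Your concurrent curves and LC-MS make cohort variation and spiking error unlikely.

Next I would suspect a difference in source or handling, such as donor, anticoagulant or freezing, particularly if you already add red cells back. Matching those to the volunteer samples would fix it. Also check that both concentrations refer to the final meal. Ivermectin sits mostly in plasma, so plasma and whole-blood values aren't interchangeable.

To separate these, run four curves on one cohort: reference blood, plasma spun from that blood, pooled pre-dose plasma, and that pool with fresh, washed compatible red cells at the reference haematocrit. Spike each after preparing it, with equal solvent, five or six closely spaced doses (the An. minimus curve is steep) and a blank. If both plasmas overshoot and red cells restore the reference curve, it is the missing cells. If only the volunteer material overshoots, with or without cells, look at the collection tubes and storage.

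For your study, reconstitute all samples and standards identically to about 45% haematocrit, provided that test shows it matches fresh blood. Meal concentration is then plasma concentration × (1 − haematocrit). Alternatively, read neat samples against a curve in pre-dose plasma, though their raw mortality will overstate the kill from whole blood. The latter is also your fallback if the cause stays unclear. If pre-dose plasma is scarce, prioritise spiking each volunteer's own to match their post-dose concentration and feed the pairs together.

Metabolites may still contribute, as human ivermectin metabolites are known to kill Anopheles. The evidence would be extra killing by post-dose plasma over matched spiked plasma. Your existing positive controls may give you a first look today, provided the concentrations overlap and mortality isn't near 100%.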